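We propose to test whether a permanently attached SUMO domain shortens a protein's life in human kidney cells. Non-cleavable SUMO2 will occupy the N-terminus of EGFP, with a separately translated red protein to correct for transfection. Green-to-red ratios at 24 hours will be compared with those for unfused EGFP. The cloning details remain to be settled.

Reviewer's comment: The comparison requires fused and unfused molecules to shine equally. Yet a partner built onto a fluorophore may dim it, probably by interfering as it folds or matures, and dim protein is easily mistaken for missing protein.

If SUMO2 does so, a low ratio would be reported as degradation that never occurred. Its relatives give no firm prediction. Ubiquitin-GFP fluoresces, whereas non-cleavable NEDD8 joined directly to GFP's N-terminus is nearly dark in mammalian cells.

Since an eight-residue spacer can brighten the NEDD8 fusion and leave it short-lived, I recommend building two SUMO2 versions with different spacers of that length. Measure fluorescence and full-length GFP band intensity in matched samples of the kidney cells, with unfused EGFP on the same blot. A bacterial test cannot substitute. Keep a version whose fluorescence per unit of protein approaches the control's, and confirm any shortened lifetime by cycloheximide chase and blotting.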